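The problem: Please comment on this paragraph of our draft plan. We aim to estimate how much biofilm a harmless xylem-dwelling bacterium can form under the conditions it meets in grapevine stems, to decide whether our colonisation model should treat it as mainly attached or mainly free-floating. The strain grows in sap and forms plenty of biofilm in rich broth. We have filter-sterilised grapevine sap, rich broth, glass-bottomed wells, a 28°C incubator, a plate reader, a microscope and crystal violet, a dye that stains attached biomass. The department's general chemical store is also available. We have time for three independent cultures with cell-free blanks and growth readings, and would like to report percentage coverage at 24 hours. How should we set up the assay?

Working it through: Sap is the natural choice of medium, since abundant biofilm in broth says little about life in a dilute fluid. It is tempting to put sap in the wells, stain at 24 hours and be done. But suppose the glass came out nearly bare. Would we believe the bacterium floats freely in a vine?

Poor growth could explain that result, but the strain grows in sap and our readings would reveal a shortfall. The temperature is reasonable for a stem in summer. The lack of flow limits any extrapolation, although sap also moves slowly at times, and still liquid should allow cells to attach.

What remains is the thing they attach to. Vessel walls and pit membranes present cellulose, lignin and pectin, whereas we would be offering glass. Broth can deposit an organic film that changes adhesion, and dilute sap may supply much less of one. We could therefore get a reproducible low number because the surface is wrong, and choose the wrong model with every control looking fine.

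Can we improve the surface with ordinary chemicals? Cellulose acetate is commonly stocked, and a thin film cast from acetone can be converted to cellulose with dilute sodium hydroxide. I would prepare this on coverslips, because acetone attacks many plastic wells, then wash them to neutrality, sterilise them and lay them in the wells. It lacks lignin, but it is a closer match to the plant.

Run each of the three cultures in sap on cellulose and on plain coverslips, with broth on both as the positive comparison. At 24 hours, read the suspended growth, rinse consistently, stain and image preset fields. Crystal violet may colour the film, so use coated cell-free blanks to set the coverage threshold. Coverage is not itself the fraction of cells attached, and must be interpreted alongside the suspended growth.

I am fairly sure the surface could affect the answer, though I cannot predict by how much. Base the provisional modelling choice on sap over cellulose.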